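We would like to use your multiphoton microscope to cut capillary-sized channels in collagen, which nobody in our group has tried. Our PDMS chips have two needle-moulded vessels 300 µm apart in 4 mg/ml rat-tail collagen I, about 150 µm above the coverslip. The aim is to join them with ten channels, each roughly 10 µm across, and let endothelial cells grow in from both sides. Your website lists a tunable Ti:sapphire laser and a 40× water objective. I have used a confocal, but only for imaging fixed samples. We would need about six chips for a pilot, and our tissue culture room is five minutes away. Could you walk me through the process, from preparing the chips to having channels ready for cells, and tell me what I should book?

Your geometry should suit this well. I would cut the channels in cell-free chips, check that they are open, then seed. Book a half-day assisted session to find the settings, and another about a week later for the six pilot chips, casting the collagen the day before each. Send us a chip drawing first so we can check stage fit, working distance and power at the sample.

Make nine or ten chips to allow for testing and leaks, using #1.5 coverslips. Set the collagen as usual, remove the needles and leave the chips in PBS or medium at 37 °C for about 24 hours. Channels cut in freshly set collagen tend to close as the laser's bubbles collapse, probably because the gel is still too weak. Bring the chips filled, bubble-free and closed in a sterile, humid container, along with sterile 0.5 to 1 µm fluorescent beads.

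At the microscope, we would locate the vessel walls using collagen's second harmonic signal, which needs no stain. Cutting is much like taking a confocal z-stack of a narrow rectangle at high power. Start near 800 nm with a 10 × 340 µm rectangle, overlapping both lumens at their mid-height, and scan through 10 µm in 1 to 2 µm steps. On a spare chip, try roughly 50 to 300 mW at the sample, or more if needed, varying scan speed and passes. Choose the lowest dose that opens a channel without bubbles much wider than the cut, then space the channels about 50 µm apart. Allow 30 minutes per chip initially.

To check them, let the bubbles clear, which can take up to two hours, then add beads to one vessel and raise its reservoir level by a few millimetres. Beads should cross into the other vessel, since a dark track alone may just be damaged collagen. If they stop, add a pass or enlarge the cut to 15 µm.

Back in tissue culture, flush with fresh medium and incubate overnight. Seed both vessels at your usual density, or around 5 million cells/ml, and allow several days for ingrowth. Include a few 20 µm channels in one chip, as endothelial cells line these more readily and may plug the narrowest ones.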